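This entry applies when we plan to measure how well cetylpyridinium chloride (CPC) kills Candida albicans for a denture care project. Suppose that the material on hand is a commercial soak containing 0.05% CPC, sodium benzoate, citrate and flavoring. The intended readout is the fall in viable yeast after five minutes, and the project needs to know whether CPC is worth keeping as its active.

Test 0.05% CPC by itself, then restore the soak's other ingredients one at a time. A result from the soak describes the mixture, in which an excipient may hold the active back. Benzoate does this to CPC against SARS-CoV-2 in vitro. There, 0.07% CPC exceeds 5 log10 in 30 seconds, while a rinse containing benzoate can give about 3. The effect is unproven for yeast and for five-minute soaks, so use these steps as the starting design to check for it.

1. Dissolve 50 mg of CPC in water and make up to 100 mL. This is the most important sample, because it measures the active at product strength with no excipients present.
2. Prepare the same solution with sodium benzoate at the soak's concentration. Benzoate comes first because of its known effect in the viral assay.
3. Prepare separate CPC solutions with citrate and with flavoring. Single additions let you trace a loss to one ingredient.
4. Bring every solution to the soak's pH, and use one inoculum, soil load and contact time throughout. Otherwise a change in conditions could pass for an excipient effect.
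5. Run replicates alongside the soak and a CPC-free control, stopping each with a validated neutralizer. This keeps killing from continuing on the plate.
6. Calculate log10(control count/treated count), and subtract each mixture's value from that of plain CPC. A difference of 1 means that ten times as many yeast survive with the additive.
7. If both members of a pair yield no colonies, dilute both or shorten their exposure and repeat. Empty plates can conceal mild suppression.

Keep or drop CPC according to its performance alone, and mark any ingredient that weakens it for replacement.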